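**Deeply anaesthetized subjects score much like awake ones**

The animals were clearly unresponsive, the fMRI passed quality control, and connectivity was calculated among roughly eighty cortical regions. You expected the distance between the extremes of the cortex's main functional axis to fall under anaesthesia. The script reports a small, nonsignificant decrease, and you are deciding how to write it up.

**Possible cause.** Check whether the script calculates diffusion gradient range using normalized angle and 10% density. These defaults can be insensitive to state changes in coarse parcellations, perhaps because they drop weak connections and even out affinities.

**Remedy.** Write down a fixed set of reruns before starting: cosine and normalized angle, each retaining 10%, 50% and 90% per row. Keep alpha at 0.5, as adjusting it is unlikely to help. Within each combination, recompute maximum minus minimum and the standardized state difference. Because you have already seen a result, report it alongside all the reruns and label them exploratory.

**If ranges become enormous.** A sparse cosine graph may have come apart, making λ/(1−λ) explode. Check connectedness and move all scans to a higher density.

**Interpretation.** Contraction is credible if its direction holds across combinations and, where recorded, it reverses on arousal. One isolated significant result is unconvincing. This remedy has only modest evidence behind it, and the effect may truly be small, so give confidence intervals.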